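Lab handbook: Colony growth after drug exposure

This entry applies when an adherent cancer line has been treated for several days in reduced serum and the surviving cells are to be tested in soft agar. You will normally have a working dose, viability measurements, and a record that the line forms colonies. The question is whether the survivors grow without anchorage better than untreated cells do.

1. Set up vehicle and drug arms in both treatment serum and full serum. At minimum, add full-serum untreated cells to the reduced-serum pair. A few days in low serum can remove most colony formation despite full serum in the agar. A matched control alone can therefore exaggerate a gain, while a full-serum control alone can conceal the drug's effect.

2. Fix serum exposure from seeding onward. Match attachment and recovery periods between paired arms, since time in full serum might shift the baseline.

3. Pilot untreated cells after each preculture, and use the counts to choose density and imaging. The evidence is qualitative and comes from one line, with mechanism, threshold, and duration unknown. If preculture makes no difference in your line, the matched pair suffices.

4. Harvest every arm identically into 10% serum and count each three times, because counting errors carry straight into the result.

5. Retain large, granular survivors. This senescence-enriched fraction can outperform smaller cells in agar even though it grows worse on plastic.

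6. Plate equal viable numbers in triplicate so that the arms are comparable. In 96-well plates, start with 5,000 cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose, both containing 10% serum.

7. Score at 10 to 20 days, starting with the full-serum untreated wells, which test the assay itself. If they grow and viable low-serum controls do not, preculture has suppressed the baseline. If neither grows, check viability, the gel, and the line's competence.

8. Calculate efficiency as colonies divided by viable cells plated. Report treated minus untreated efficiency within each serum level, because ratios become erratic near zero.

9. Fit the claim to the controls. Survivors that exceed only the low-serum control show increased growth under that condition, possibly through a preserved or restored ability. An increase at both levels supports a broader gain.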